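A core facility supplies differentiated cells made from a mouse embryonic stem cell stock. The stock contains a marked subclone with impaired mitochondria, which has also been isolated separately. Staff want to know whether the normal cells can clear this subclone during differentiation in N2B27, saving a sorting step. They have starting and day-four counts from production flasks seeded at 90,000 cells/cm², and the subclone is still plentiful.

Concluding that the subclone cannot be cleared would confuse its behaviour in crowded flasks with an inherent resistance.

Its final number equals its starting number, multiplied by its expansion alone, multiplied by the fraction spared by competition. Rearranging gives the fraction removed: 1 − (expansion in the mixture / expansion alone). Removal needs L-proline in the medium to silence the stress response sustaining defective cells. Meanwhile, the proline supplied per cell equals concentration × volume / cell number. More cells therefore mean less for each, which probably explains why crowding protects.

Mix normal and marked cells equally at 10,000, 20,000 and 40,000 total cells/cm², with pure cultures at each density. Give a fixed volume of fresh medium with about 0.2 mM proline every day. Avoid excess, which also kills normal cells. Count on days three and four, select the strongest removal compatible with healthy pure cultures, and retest using the actual stock.

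This density relationship has not held uniformly across laboratories, so keep sorting until your own counts show adequate clearance.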